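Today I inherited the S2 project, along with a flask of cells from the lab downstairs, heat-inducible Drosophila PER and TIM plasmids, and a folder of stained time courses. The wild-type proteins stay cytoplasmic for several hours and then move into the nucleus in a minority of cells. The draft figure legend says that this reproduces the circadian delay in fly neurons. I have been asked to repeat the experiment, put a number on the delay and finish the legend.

I can't call this a timer while most cells never finish. TIM needs importin α1 to bring PER inside, and these borrowed cells might simply be short of it. That supply seems to vary among sublines without limiting period in flies, so I could be timing a quirk of this flask. The evidence is sparse, which means I need to check directly.

I'll blot for importin α1, but the decisive comparison is PER and TIM plus either constitutive, full-length importin α1 or empty vector. Two days after transfection I'll induce at 37°C for half an hour. Supplemented entry could start within two hours, so I'll fix hourly from zero to four, then at six and eight. I'll count at least 100 cells per coded sample, tallying uniform and nuclear separately. TIM with a mutated localization signal should keep both proteins out despite supplementation.

If importin shortens the wait, my legend will say that import capacity contributes to it. A real timing step could remain, since phosphorylation also regulates entry, but I'd need pacemaker neurons to support that claim.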